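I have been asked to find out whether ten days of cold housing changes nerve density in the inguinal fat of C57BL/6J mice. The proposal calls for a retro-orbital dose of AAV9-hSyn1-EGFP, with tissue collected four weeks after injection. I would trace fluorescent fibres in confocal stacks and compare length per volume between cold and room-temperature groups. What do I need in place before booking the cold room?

I need to know which axons I would be counting. Given systemically, AAV9-hSyn1 can miss this depot's tyrosine hydroxylase (TH) and CGRP fibres, which EF1α labels, so I could overlook the very nerves that respond to cold. Labs get different results, so I will test our batch first, co-staining pilot pads for GFP, TH and CGRP beside a saline control. If both classes carry reporter, hSyn1 stays. Otherwise I will try EF1α with the same capsid, reporter, dose and route, and switch if it fills the gap.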